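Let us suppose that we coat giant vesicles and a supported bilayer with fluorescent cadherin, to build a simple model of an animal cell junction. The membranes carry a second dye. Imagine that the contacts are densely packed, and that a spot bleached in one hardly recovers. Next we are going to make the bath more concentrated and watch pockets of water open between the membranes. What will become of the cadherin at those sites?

Many of you will say that it cannot move, so its bonds must snap where they stand. But bleaching tells us only how a protein moves when left alone. In synthetic vesicles joined by biotin and neutravidin, linkers that seem frozen are nevertheless pushed out of opening blisters, leaving dark holes. Whether a much weaker bond like cadherin's behaves that way is unsettled, so we should measure before we answer.

We film both colours, starting before the solution change and concentrating on the first pockets. The membrane dye tells us where they are, and we ask whether they contain cadherin signal. Then comes the step that matters most. We subtract background and add up all the cadherin fluorescence in the area still adhered, frame by frame. An unshocked sample, imaged identically, lets us correct for bleaching.

Why add it up? A dark pocket on its own could mean either that protein moved next door or that it left the contact altogether.

If the pockets stay bright or the sum shrinks, we investigate broken bonds or extracted anchors. If the pockets are dark and the sum is preserved, we conclude that our cadherin was displaced.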